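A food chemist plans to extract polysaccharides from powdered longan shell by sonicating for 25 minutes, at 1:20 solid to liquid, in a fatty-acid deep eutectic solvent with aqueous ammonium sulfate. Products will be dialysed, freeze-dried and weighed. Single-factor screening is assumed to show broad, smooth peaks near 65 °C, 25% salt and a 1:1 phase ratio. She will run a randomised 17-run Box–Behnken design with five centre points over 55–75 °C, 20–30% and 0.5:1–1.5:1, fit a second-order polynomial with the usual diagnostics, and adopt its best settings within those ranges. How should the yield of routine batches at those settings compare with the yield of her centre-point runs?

Routine batches should give about the same yield as the centre-point runs, or slightly more. A large gain is unlikely, and any improvement may be no bigger than the batch-to-batch scatter.

Her centre point, at 65 °C, 25% salt and a 1:1 ratio, already sits where screening placed the peaks. Near the top of a broad, smooth peak, yield changes little with the settings. Interactions between factors, which single-factor screening misses, may move the true optimum somewhat, and the Box–Behnken design can pick up that modest gain.

Could a quadratic from only 17 runs send her to poor settings? That would take a sharp ridge or threshold within the ranges, or noise large enough to swamp the curvature. The screening points to a smooth surface, which a quadratic approximates well over a limited region, and she is not extrapolating beyond her ranges. The model has ten coefficients, leaving seven residual degrees of freedom, four for pure error and three for lack of fit, so serious misfit should show in her diagnostics. Choosing the fitted maximum makes the predicted yield slightly optimistic, but missing the true optimum by a little costs almost nothing on a flat summit.

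She can adopt the fitted settings and expect yields close to the prediction, at or a little above her centre-point mean.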